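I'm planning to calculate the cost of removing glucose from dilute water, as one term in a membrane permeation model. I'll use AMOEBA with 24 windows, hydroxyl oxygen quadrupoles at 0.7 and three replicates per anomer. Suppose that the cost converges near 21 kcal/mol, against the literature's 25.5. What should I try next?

Look for a number you've inherited from a different population, because it brings that population's traits along. A gene vector's titre, for example, mostly reflects the best receptor on the test cells, and greatly overstates delivery to cells with only a poorer one.

Your 0.7 was set using small alcohols. On glucose it removes about 1 kcal/mol of attraction to water per hydroxyl, enough to explain your gap and make dehydration look too cheap.

Put the oxygen quadrupoles back to full gas-phase strength by dividing each scaled component by 0.7. Expect a cost of 26–27 kcal/mol. The literature value isn't secure, so check for about 11 hydrogen bonds to water too. You'll sacrifice diffusion accuracy in syrups, so stay below about 0.5 mol/kg.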